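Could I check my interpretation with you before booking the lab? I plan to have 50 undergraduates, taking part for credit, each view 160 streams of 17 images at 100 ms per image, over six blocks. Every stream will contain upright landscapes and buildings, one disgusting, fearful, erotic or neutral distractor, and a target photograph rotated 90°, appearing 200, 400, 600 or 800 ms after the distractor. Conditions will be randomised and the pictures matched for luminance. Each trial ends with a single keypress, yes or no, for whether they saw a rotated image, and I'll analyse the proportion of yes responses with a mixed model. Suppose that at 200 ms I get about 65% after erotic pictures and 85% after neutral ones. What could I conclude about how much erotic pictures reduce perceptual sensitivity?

Every stream contains a target, so yes is always the correct answer, and you have hits without any way to measure false alarms. Does that matter for a within-person comparison? A general fondness for saying yes would affect both conditions, so that alone wouldn't produce your gap. But the distractor could itself shift willingness to say yes. Someone startled by an erotic picture might get the same faint glimpse of the target, trust it less and press no. At 100 ms per image there will be plenty of uncertain glimpses, and neither randomisation nor the mixed model can separate that caution from poorer perception.

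So you could conclude that erotic pictures reduce reported detection by about 20 percentage points, but not how much sensitivity fell. The same figures could come from lower sensitivity, a stricter criterion or both.

Before booking, I'd rotate targets left or right equally often and require a direction choice on every trial. If you prefer yes/no, add target-absent streams for each distractor category, so you can calculate d′ and criterion separately.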